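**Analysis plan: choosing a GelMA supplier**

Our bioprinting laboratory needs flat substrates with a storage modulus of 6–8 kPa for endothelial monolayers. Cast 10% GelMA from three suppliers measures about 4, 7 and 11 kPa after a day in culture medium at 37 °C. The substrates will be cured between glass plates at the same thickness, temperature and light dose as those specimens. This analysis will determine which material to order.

The cast measurements apply directly. They would overstate stiffness, potentially by more than tenfold, for GelMA printed into a gelatin microparticle bath, where particles are thought to enter the gel and melt out. Our substrates are formed between glass plates and encounter no such particles.

We will therefore compare each supplier's unadjusted mean with the target range and provisionally select the 7 kPa material. Three independent substrate batches will be tested under the original conditions, and the choice will be confirmed if their means fall within 6–8 kPa.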